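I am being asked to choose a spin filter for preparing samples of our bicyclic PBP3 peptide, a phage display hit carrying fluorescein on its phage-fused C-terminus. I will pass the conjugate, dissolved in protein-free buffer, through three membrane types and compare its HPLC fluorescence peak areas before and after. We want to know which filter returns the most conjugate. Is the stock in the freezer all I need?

The dye's position gives me a moment's pause. In a direct polarisation assay, fluorescein on the phage-fused end can make a bicyclic peptide appear at least a hundred times weaker than its N-labelled counterpart, although just one PBP3 binder is known to behave so. If I were choosing a tracer or rejecting hits on affinity, I would want both conjugates and a measurement on unlabelled peptide.

But these samples contain no PBP3, and I am drawing no conclusion about binding to it. The fluorescence only tells me how much of this conjugate gets through a membrane. Whether its affinity is nanomolar or micromolar cannot change that fraction. An N-labelled or unlabelled version would be a different molecule, whose recovery wouldn't answer my question.

I'll filter replicate portions, inject equal volumes within the detector's linear range, and divide each filtered peak area by the unfiltered one. The existing C-terminal stock is all I need, so I'll go ahead and choose the membrane with the highest consistent recovery.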